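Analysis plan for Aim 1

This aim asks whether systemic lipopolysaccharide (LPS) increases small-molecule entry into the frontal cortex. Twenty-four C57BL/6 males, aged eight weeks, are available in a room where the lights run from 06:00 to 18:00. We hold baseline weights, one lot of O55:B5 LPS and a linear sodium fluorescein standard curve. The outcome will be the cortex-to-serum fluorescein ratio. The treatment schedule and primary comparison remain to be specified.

Mice will receive 2 mg/kg LPS or vehicle intraperitoneally at 19:00 on both Monday and Tuesday, followed by fluorescein at 19:00 on Wednesday. We expect this repeated exposure to yield steady leak with almost no mortality. We will not titrate a single injection, since it may pass from barely effective at 3 mg/kg to sometimes fatal at 5 mg/kg without a usable interval. Experience across laboratories is uneven, so a few animals will first establish survival and group separation here. The main cohort's ratios will be compared by Welch's t-test.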